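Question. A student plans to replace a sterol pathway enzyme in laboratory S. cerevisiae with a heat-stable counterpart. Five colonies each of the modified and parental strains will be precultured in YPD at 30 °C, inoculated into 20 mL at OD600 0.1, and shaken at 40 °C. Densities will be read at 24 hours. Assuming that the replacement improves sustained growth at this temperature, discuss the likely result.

Model answer. The design treats performance immediately after a change of environment as a measure of long-term performance. However, organisms are built under earlier conditions, and a uniform test does not instantly rebuild them. Melanoma cells from crowded dishes, for instance, make smaller or fewer tumours in mice even when nearly all are alive, probably because a more mature, slower-growing state persists.

Here the earlier environment is the 30 °C preculture. One untested possibility is that both strains initially depend on enzymes and lipids made there, which fall to roughly 1/2^n per cell after n doublings. The densities may thus be indistinguishable, inviting the false conclusion that the replacement does nothing.

A thermotolerance benefit can escape detection for one or two days after the shift. Evidence for that interval is narrow, so the student should establish it for this strain. Each colony should found a separate lineage at 40 °C, measured every 24 hours and restarted at OD600 0.1 in fresh YPD. About seven passages should be planned, with more if either strain is still drifting. Once growth is stable, the strains should be compared by a two-sided Welch's t-test on each lineage's mean 24-hour density over a prespecified window, such as the final three passages.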